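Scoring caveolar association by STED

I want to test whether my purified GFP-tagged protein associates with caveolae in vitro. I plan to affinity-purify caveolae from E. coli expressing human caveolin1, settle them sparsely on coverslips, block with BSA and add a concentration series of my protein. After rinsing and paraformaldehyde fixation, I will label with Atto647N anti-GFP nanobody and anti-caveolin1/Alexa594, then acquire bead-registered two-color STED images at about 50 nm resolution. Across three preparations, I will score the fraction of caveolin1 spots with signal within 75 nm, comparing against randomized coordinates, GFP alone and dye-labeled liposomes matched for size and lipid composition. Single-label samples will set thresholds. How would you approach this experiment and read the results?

The first question is which surface your protein meets when it reaches a vesicle. Caveolin1 in E. coli drives budding from the inner membrane into the cytoplasm, leaving its cytoplasmic regions facing outward. A cytosolic partner should therefore have access to the appropriate side without permeabilization. Because binding and fixation precede labeling, the antibody cannot block the initial interaction.

Your protein might instead stick to glass, BSA or any curved membrane. Sparse vesicles and randomized coordinates account for chance proximity, while the matched liposomes test for general membrane binding. Atto647N can adhere to lipids, but the GFP-only sample receives the same nanobody and should expose that. Bead registration and single-label thresholds cover channel offset and bleed-through. A 75 nm radius is reasonable for vesicles a few tens of nanometers across plus their labels, although it cannot demonstrate molecular contact.

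During rinsing, free protein disappears and bound molecules begin to leave, so an interaction lasting only seconds could be lost before fixation. This limits what a negative result means, but it should not create a false positive, and it also reduces the chance of crosslinking unbound protein onto vesicles. These particles also lack cavins and the cholesterol-rich composition of mammalian caveolae, so binding that needs either could be missed. Both points define the scope of the assay without undermining your comparison.

I would go ahead as planned. A concentration-dependent rise in positive caveolin1 spots above the randomized, GFP and liposome values would support association with caveolin1-containing vesicles in vitro. Similar binding to liposomes would suggest general membrane affinity, and no enrichment would mean that no rinse-resistant association was detected in this minimal system. I am fairly confident that the design separates these outcomes, with the main remaining risk being a missed transient or cofactor-dependent interaction.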